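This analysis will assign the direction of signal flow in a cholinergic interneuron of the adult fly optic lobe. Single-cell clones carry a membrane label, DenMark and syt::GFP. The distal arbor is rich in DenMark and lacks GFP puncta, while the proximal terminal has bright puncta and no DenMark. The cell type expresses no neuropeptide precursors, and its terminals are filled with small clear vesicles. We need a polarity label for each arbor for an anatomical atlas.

We will read the markers in the standard way. Missing syt::GFP can mislead in peptidergic neurons, where the reporter may follow dense-core vesicles and overlook clear-vesicle synapses on other branches. This cell makes no neuropeptide, so that concern does not apply, and its bright terminal is a reasonable positive control. We will outline each arbor in the membrane channel, subtract background, and compare DenMark intensity and punctum density across animals, excluding faint transport signal in the primary neurite. The atlas will list the distal arbor as input and the proximal terminal as output.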